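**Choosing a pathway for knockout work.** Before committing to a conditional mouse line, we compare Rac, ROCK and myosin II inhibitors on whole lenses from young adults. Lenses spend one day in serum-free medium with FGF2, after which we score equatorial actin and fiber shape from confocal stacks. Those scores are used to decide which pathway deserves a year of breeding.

Basal protrusions respond to FGF2 as well as to drugs, so the medium can determine which pathway appears important.

1. **Put 1 ng/mL FGF2 in all wells.** This keeps young fibers near normal. As little as 5–25 ng/mL packs tips more tightly and further suppresses Rac-dependent protrusions, so borrowing the explant dose of 100 ng/mL could make us wrongly dismiss Rac.
2. **Fix reference lenses at dissection.** Our doses have only limited, descriptive support, and each FGF2 batch needs checking.
3. **Line up vehicle and reference images at the fulcrum.** Spiky young hexagons point to insufficient FGF2, while squeezed tips without posterior lamellipodia point to excess. Resolve mismatches with a series of 0, 0.5, 1 and 5 ng/mL.
4. **Begin with 100 µM NSC23766, 50 µM Y27632 or 40 µM (S)-nitro-blebbistatin, alongside matched solvent.** Fibers become abnormal at 200, 100 and 50 µM, respectively, and injury could pass for a promising phenotype.
5. **Rank pathways only after the controls pass.** A drug cannot remove protrusions that the medium has already eliminated.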